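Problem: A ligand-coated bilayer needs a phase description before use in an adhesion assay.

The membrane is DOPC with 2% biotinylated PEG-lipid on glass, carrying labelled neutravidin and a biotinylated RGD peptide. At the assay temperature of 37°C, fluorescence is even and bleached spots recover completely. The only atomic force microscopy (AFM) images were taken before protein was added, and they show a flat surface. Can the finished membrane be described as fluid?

Yes. Describe it as a fluid bilayer with mobile ligands and proceed with the assay.

Evidence like this can mislead when a membrane is only a few degrees above its melting range. There, binding neutravidin to anchor lipids can apparently create gel domains too small to see optically, while recovery stays complete through the surrounding fluid. Such a membrane needs AFM before and after coupling, along with a diffusion comparison against a fully fluid reference.

DOPC, however, melts at about −17°C. Your assay runs more than 50 degrees higher, so a shift of several degrees would leave it far from gel formation. The published transition and your existing measurements are sufficient, and further AFM is unnecessary for this question.

Report the mobile fraction from the intensities as R = (final − postbleach)/(prebleach − postbleach). For a brief, uniform circular bleach, report the diffusion coefficient as D = 0.224w²/t, where w is the spot radius and t is the recovery half-time. Give the composition, support and temperature alongside both values.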